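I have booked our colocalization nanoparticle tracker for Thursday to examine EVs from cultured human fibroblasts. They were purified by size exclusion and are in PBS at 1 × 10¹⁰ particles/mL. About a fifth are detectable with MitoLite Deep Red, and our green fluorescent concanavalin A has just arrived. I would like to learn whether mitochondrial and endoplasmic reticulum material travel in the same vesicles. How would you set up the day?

MitoLite counts can fall almost to nothing when the dye is incubated together with concanavalin A (ConA), even though the two have different targets. Your positive fifth could disappear, taking the double positives with it. Plan the day around letting MitoLite label first.

1. Find a concentration of each dye that does not saturate and produces no particles in buffer alone.
2. Split one preparation into unstained, MitoLite-only, ConA-only, both-at-once and MitoLite-first tubes, with replicates. Keep volumes, dye concentrations and each dye's contact time as similar as possible.
3. For the MitoLite-first tubes, pipette 1 µL of MitoLite into 10 µL of EVs. Keep them at room temperature, protected from light. Start with an hour, as the ideal wait is unknown.
4. Follow with 1 µL of ConA, with no wash, and incubate until roughly two hours have passed in all.
5. Make up to 1 mL with PBS and acquire scatter and both fluorescence channels.
6. Calculate each positive fraction as fluorescent concentration over scatter concentration. Retention is that fraction in the dual stain over the same fraction in the single stain. Even with this order, MitoLite may lose up to about a third. When either channel's loss exceeds the replicate spread, extend the first incubation or lower the ConA.
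7. Look for larger sizes and fewer scatter counts than in the unstained tube, which suggest aggregation.
8. Expose an extra dual-stained aliquot to 0.5% NP-40 for 30 minutes before diluting. Membrane-dependent colocalization should disappear.
9. Report double positives both per MitoLite-positive particle and per ConA-positive particle.

ConA binds glycans, and much of its signal can survive detergent, so it proves neither endoplasmic reticulum origin nor that a particle is a vesicle. The interference is also unexplained and unconfirmed by other techniques, so review your own retention values before committing further samples.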